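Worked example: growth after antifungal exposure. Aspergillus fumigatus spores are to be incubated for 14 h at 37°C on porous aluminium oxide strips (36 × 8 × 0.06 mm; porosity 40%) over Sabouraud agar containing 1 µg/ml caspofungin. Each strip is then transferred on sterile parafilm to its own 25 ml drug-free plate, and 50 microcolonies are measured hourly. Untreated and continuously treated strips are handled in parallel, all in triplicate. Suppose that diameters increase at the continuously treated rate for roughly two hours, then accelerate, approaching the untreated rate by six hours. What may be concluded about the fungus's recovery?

The strip carries some caspofungin with it, so could carryover explain the two-hour lag? Its volume is about 17 µl, of which 7 µl is pore space, holding roughly 7 ng of drug. Dispersed through 25 ml, that gives about 0.3 ng/ml, a 3,600-fold dilution. Complete mixing is slow, but the strip is only 60 µm thick, and diffusion into the agar beneath should lower the local concentration to a few per cent of its starting value within roughly ten minutes, and to about 1% in an hour. That is too little to hold growth at the fully treated rate for two hours.

The time course therefore describes the fungus's recovery. Inhibition persists for about two hours after external drug is withdrawn, then wanes, with growth nearly back to the untreated rate by six hours. Acceleration relative to the continuously treated strips ties this change to withdrawal. Under these conditions, caspofungin's inhibition of microcolony growth is largely reversible, with a short post-antifungal effect.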